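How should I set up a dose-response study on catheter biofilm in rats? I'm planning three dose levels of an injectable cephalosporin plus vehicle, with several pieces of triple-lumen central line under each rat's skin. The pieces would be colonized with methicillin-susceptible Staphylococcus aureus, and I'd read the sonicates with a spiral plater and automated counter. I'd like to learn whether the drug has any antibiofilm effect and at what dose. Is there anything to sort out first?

The usual approach is to implant the pieces as whole tubes, but that may give you a flat dose-response curve from an active drug. In mice, vancomycin can fail against S. aureus in whole pieces and still lower counts on pieces split lengthwise. It isn't settled that splitting explains this, so compare the two in your rats before the full study, using your top dose.

1. Cut 0.5 or 1 cm pieces from one batch. Split half lengthwise now, before adding bacteria, and make sure all three channels are open.
2. Leave the pieces overnight in fetal bovine serum. Incubate them with 10⁶ cells/mL for 90 minutes at 37°C, then rinse. Plate a few spares to confirm that adhesion is even.
3. Put both forms into every rat, in separate pockets. Place the split pieces lumen down against the tissue. This pairing is the heart of the pilot, because both forms share the same animal and dosing.
4. Wait for untreated counts to plateau. That takes around three days in dexamethasone-treated Balb/c mice, but establish the timing for your rats.
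5. Give separate groups of several rats vehicle, the cephalosporin, or a reference drug you expect to work. Stick to a single-species infection.
6. When you remove the pieces, write down any plugging and which way they face.
7. For each form, average log10 CFU within each rat. The effect is the vehicle group mean minus the treated group mean.
8. Repeat the pilot, because runs differ even with split pieces.

Read each drug separately, and look at the vehicle counts too. If they are lower on split pieces, say so, since an easier infection could flatter the drug.

If neither form responds to the cephalosporin, check dose, susceptibility and biofilm tolerance before using more rats. If both respond similarly, run your dose series on whole tubes. If split pieces respond clearly better, run it on those and report activity against tissue-exposed biofilm.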